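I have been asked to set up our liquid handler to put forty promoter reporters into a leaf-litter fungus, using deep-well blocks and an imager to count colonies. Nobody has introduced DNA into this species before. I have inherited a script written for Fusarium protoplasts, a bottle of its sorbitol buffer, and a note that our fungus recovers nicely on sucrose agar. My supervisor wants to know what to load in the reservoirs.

Before committing forty constructs, I need to find out which sugar belongs in the transformation buffer and PEG. If sorbitol is wrong, every well could be blank and I would blame the robot. The sucrose note only tells me about wall regrowth. Ilyonectria can regenerate best on sucrose yet transform tens of times better in mannitol. That rests on little evidence and may not carry over, so my first block will test it.

1. I will load mannitol, sorbitol and sucrose buffers, each at 200 g/L with 50 mM CaCl₂ and 50 mM Tris-HCl, pH 8.0. Mannitol will be close to saturation. I will dissolve it warm and inspect the tips for crystals, but inconvenience is no reason to drop it.
2. Each buffer gets its own 20%, 40% and 60% PEG4000, because a bad PEG level could make every sugar look useless. Triplicates make 27 wells. Extra wells with 1.10 M sucrose will match the others' molarity.
3. One protoplast batch will supply everything. I will try three-day mycelium in 0.7 M NaCl with driselase (20 mg/mL) and lysing enzyme (10 mg/mL), at 30 °C for 2–3 hours.
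4. Each well receives 200 µL cells at 2 × 10⁷/mL and 10 µg of one constitutive reporter. After 30 minutes on ice, the robot slowly dispenses 1 mL PEG, followed by another 30-minute hold.
5. Everything recovers overnight at 20 °C in the same broth, containing 220 g mannitol and 3 g each of yeast extract and casein hydrolysate per litre. After checking wild-type sensitivity, I will embed in its agar version with 10 µg/mL hygromycin, then pick onto 25 µg/mL.
6. After six subcultures, I will check PCR and fluorescence beside the parent.

Whichever pairing gives the most transformants fills the reservoirs. Sucrose agar can have its own test afterwards.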